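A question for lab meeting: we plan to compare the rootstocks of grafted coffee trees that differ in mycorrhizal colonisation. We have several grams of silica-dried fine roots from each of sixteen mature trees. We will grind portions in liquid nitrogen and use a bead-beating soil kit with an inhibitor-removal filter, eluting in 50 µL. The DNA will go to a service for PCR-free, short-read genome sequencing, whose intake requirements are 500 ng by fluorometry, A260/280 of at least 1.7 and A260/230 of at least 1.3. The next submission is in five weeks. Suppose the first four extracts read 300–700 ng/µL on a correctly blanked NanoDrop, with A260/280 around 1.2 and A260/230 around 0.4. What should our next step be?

Taken literally, 300–700 ng/µL in 50 µL means 15–35 µg of DNA, at least thirty times what the service needs. That would be a surprisingly generous yield from a small portion of dried woody root, and ratios of 1.2 and 0.4 say that much of the absorbing material is something else.

The NanoDrop converts all absorbance at 260 nm into a DNA concentration. Coffee roots contain phenolics, which can oxidise during drying, and adhering soil brings humic substances. Both absorb across these wavelengths and could produce your readings with very little DNA present. You therefore know that the extracts fail on purity, but you do not know their yield.

The blank is correct, and the signal is too large for baseline noise to explain the ratios. RNA would inflate the concentration but would not lower A260/280. Guanidine carryover could explain the low A260/230, but hardly the whole pattern. Protein might contribute, although phenolics overwhelming the inhibitor filter seem more likely. Fungal DNA will also count towards the total, but it cannot explain poor purity.

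A simple cleanup is attractive if you believe there are micrograms to spare. If most of the signal is contaminant, though, it could leave you with a clean tube containing far less than 500 ng, and oxidised phenolics can stay bound to DNA anyway. With grams of root and five weeks available, you can afford to remove them before lysis. Fragmentation from bead beating worries me less for short reads.

I would hold the other twelve samples and re-extract these four this week, using sorbitol and PVP prewashes followed by CTAB extraction with a reducing agent and a final column purification. Measure old and new extracts with a double-stranded DNA fluorescence assay, including a known DNA spike in a diluted aliquot, since phenolics can suppress that signal too. Process the rest once the pilot meets both purity limits and supplies 500 ng, pooling preparations from the same tree as needed. I am very confident that the present concentrations are inflated, and reasonably hopeful that this change will get you to the submission in time.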